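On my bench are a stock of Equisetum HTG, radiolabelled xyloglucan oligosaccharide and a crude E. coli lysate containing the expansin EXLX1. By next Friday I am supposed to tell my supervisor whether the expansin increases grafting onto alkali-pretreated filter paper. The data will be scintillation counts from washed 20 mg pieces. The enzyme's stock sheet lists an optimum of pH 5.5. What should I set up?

Copying the stock sheet's pH would hide the effect I'm after. EXLX1 stimulates HTG insignificantly at 5.5, moderately at 6–6.8 and most at 4.5. So I'll use 4.5, 5.5, 6.0 and 6.8, with three expansin papers and three controls at each, making 24 plus blanks. The controls need empty-vector lysate, as buffer can't represent everything else in the extract.

First I'll verify the final pH values in mock mixtures and settle on an HTG dose and duration that give linear grafting at all four.

Each paper gets 20 µL of phosphate-buffered saline carrying either 0.4 µg expansin or equivalent control lysate. Next comes 10 µL containing HTG, 1 kBq oligosaccharide, 0.1% bovine serum albumin and 0.45 M succinate, adjusted for the target pH. After up to 24 hours at 22°C, I'll stop with formic acid. Using face protection and alkali-resistant vessels, I'll wash in 6 M NaOH for 12 hours at 20°C and one hour at 100°C, rinse overnight in running water, dry and count.

I'll subtract inactivated-enzyme blanks and bring my supervisor a difference and a ratio for every pH.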